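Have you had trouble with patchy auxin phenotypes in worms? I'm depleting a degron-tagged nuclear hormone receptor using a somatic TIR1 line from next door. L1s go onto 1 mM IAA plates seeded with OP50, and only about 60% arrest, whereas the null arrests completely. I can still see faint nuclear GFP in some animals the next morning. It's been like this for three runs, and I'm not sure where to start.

Patchiness is common with worm AID, and the residual GFP points to incomplete depletion. I'd start with fresh 4 mM plates and earlier exposure. These are the likely causes, in order:

- The worms may be getting too little auxin. Add IAA to agar cooled to about 55°C, store plates dark at 4°C, and use them within two weeks. High IAA inhibits OP50 growth, so seed a thin layer of concentrated culture. Water-soluble K-NAA at 4 mM is a more light-stable option.

- Depletion may start too late, since the null lacks the receptor before hatching. Put L4 mothers on auxin and score their progeny.

- TIR1 may be segregating or weak in the relevant tissue. Confirm that both loci are homozygous, and check the TIR1 fluorescent marker in escapers, if it has one.

In one run, compare 1 and 4 mM, starting from either mothers or L1s, with ethanol controls. Check GFP at two hours and the next morning, and see whether the GFP-positive animals are the ones escaping. GFP throughout an animal suggests dose or genotype, while persistence in one tissue suggests poor TIR1 expression.

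If escapers remain, cross to a strong somatic TIR1(F79G) line and use 5 to 50 µM 5-Ph-IAA.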